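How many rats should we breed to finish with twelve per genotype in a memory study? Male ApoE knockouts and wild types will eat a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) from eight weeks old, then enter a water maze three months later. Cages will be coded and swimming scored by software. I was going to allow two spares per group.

Observer bias is the usual concern in maze work, but coding and automatic scoring cover that. Your allowance, though, assumes equal losses in groups with unequal ability to process what they eat. Where a disposal pathway is missing, a sustained load may bring down every animal at about the same time. Your knockouts clear lipoproteins poorly, so you could reach testing day with only wild types, however many spares you bred.

Although normal rats tolerate this diet for months, it can suddenly kill all the ApoE knockouts inside a fortnight, probably because lipid overload leads to fluid in the lungs. Not every laboratory sees this, so measure survival locally before fixing numbers.

Either use chow, or try a milder diet in a few knockouts for four weeks or longer. Inspect them twice daily, euthanizing any with labored breathing. Measure lipids at baseline, around day five and weekly, and withdraw the diet if they keep rising steeply. Only then breed the main cohort, keeping some spares because later deaths remain possible.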